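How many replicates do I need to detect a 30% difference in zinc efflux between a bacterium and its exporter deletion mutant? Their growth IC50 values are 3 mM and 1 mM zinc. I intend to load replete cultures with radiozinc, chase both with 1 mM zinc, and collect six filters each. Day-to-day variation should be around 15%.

Before counting replicates, notice that your measuring reagent acts on living cells. Such reagents can shift the quantity being measured, and repetition only makes the shifted value more precise. Neuroscientists meet this when strongly expressed calcium indicators make the neurons they report on more excitable.

Your chase equals the mutant's IC50, so it may flood that strain in particular. The resulting slowdown can reach about 40%, probably through inhibition or internal tracer dilution, and could supply your whole expected difference.

A chase is also a zinc treatment, so settle its strength first. Pilot both strains at 0.1, 0.3 and 1 mM, with ICP-MS for total cellular zinc before and after. Reject any dose at which content soars and label loss slows. Expect to use about 0.1 mM, and calculate replicates from the variation at the dose you keep.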